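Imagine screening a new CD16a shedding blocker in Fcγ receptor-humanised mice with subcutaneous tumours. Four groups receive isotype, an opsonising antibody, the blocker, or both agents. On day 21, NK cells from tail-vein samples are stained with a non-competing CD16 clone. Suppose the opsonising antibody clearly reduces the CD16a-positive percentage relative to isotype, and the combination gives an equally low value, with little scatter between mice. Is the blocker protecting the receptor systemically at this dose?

Question 1. How do such data arise?

The opsonising antibody lowers surface CD16a on circulating NK cells, and a systemically active blocker can prevent that loss.

Question 2. When does low staining mislead?

It can mislead in these mice's tumours, where a combination can lower CD16a despite rescuing it in blood and inhibiting growth. These samples are blood, however, and the antibody-only group shows a loss to rescue.

Question 3. What follows?

The usual comparison of combination against antibody alone is valid. Report that this regimen gives no detectable protection of circulating NK CD16a.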